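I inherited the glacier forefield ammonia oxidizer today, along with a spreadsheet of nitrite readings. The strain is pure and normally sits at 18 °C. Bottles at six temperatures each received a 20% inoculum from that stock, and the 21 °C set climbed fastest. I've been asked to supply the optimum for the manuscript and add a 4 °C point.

That 20% inoculum means these cells have doubled only about twice at their new temperatures. They might be unable to keep going at 21 °C, and could still be slowing after a second passage. I'll take 21 °C and its neighbors, including an 18 °C control, through at least three passages, with identical dilution and nitrite at transfer. Then I'll compare exponential slopes of ln(nitrite) against time, discarding temperatures that keep losing ground to the control. The fastest steady one goes in the manuscript. The 4 °C point needs about a year, so I'll start it today.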